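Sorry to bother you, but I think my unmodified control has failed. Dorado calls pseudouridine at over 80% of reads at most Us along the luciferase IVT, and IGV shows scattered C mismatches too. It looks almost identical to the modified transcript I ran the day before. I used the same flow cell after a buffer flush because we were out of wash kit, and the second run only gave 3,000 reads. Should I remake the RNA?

Don't remake it yet. Your "control" reads are most likely yesterday's modified transcript. A buffer flush doesn't clear the old library, and because both RNAs have the same sequence, alignment can't separate them. Calls above 80% plus C mismatches look like real pseudouridine, and 3,000 reads suggests that the new library contributed very little.

- To test for carryover, run the control on a fresh flow cell. Qubit the library first, and if recovery was poor, reprep from the existing RNA, checking that it is intact and has a poly(A) tail for adapter ligation. Expect calls of a few percent or less at most Us.
- If it still looks modified, suspect a tube swap or pseudouridine triphosphate in the IVT. That is when I'd remake it, with fresh UTP.

Before using a flow cell, confirm that you analysed the second run's files, then plot the fraction of Us called modified per read. A large modified population alongside a small clean one strongly supports carryover. If every read is modified, it could be either cause. A low pore count at the start of run two would also help explain the yield.

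In future, run the unmodified sample first, and give the two templates a short distinguishing tag, since even a proper wash leaves a little behind.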